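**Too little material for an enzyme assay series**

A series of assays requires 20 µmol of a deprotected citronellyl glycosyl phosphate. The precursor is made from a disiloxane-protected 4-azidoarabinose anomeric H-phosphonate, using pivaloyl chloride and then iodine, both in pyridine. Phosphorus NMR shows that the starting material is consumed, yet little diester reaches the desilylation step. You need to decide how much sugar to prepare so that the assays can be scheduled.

**Likely cause.** Consumption of starting material does not establish that it coupled. Pyridine can substitute for the activated anomeric phosphorus group, diverting sugar into an N-glycosyl pyridinium salt. A larger batch would carry the same loss.

**Remedy.** Fix the solvent before sizing the batch. Use sterically hindered 2,6-lutidine throughout, including in the iodine solution. Combine the dried salt with five equivalents of citronellol in dry lutidine, then add 2.5–4.5 equivalents of pivaloyl chloride. Reserve a day at room temperature and let ³¹P NMR determine the endpoint. Treat with 1.5 equivalents of iodine in 50:1 lutidine/water at 0 °C for an hour, then quench with buffered thiosulfate and purify.

**Amount to prepare.** Divide the target amount by the product of the fractional yields. Simple primary alcohols give about 40%, and terpenols roughly 25–45%, so plan on the low end. If you assume that half survives deprotection, you need 20 ÷ (0.25 × 0.5) = 160 µmol of H-phosphonate. These coupling estimates rest on limited experience, so verify both yields on a small portion before booking the assays.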